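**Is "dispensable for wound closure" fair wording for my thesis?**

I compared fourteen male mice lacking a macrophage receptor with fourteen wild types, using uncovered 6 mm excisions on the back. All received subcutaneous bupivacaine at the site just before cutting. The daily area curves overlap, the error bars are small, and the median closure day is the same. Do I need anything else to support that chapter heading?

**Best answer**

Yes, you need the same comparison without bupivacaine. A shared treatment cancels only if it affects both genotypes equally. This one can hold wild types back for days, until they look like slow-healing mutants, while everything still closes on schedule. Small error bars cannot reveal that bias, and a gene need not act in nerves to be affected. Findings vary between labs, so test it in your colony.

Randomly assign mice of each genotype to drug or saline in one concurrent experiment. Ask your vet for alternative analgesia for all four arms, remembering that it too may affect healing.

For each mouse, calculate f(t) = area on day t / area on day 0, then sum [f(t) + f(t+1)]/2 over the five intervals up to day 5. Estimate the genotype gap under saline minus the gap under drug, with its confidence interval. Masking shows up as slower wild types and a reduced gap under drug.

If you cannot repeat it, write: "No difference was detected under local bupivacaine, which may mask one. The receptor's contribution remains unresolved."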